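Whatever rests lightly on a surface may be rearranged by the next liquid to reach it.

Macrophages lining the cavities of an embryonic mouse brain have no tissue around them. During preparation and staining they come loose, possibly through rinses and transfers, so attached cells appear to float and surface counts fall short.

Likewise, a thin carbon coating can be complete until a large dose of ionic liquid, a molten salt, displaces it. Droplets supposedly on carbon then sit on the support. In both cases, the procedure alters the arrangement being measured.

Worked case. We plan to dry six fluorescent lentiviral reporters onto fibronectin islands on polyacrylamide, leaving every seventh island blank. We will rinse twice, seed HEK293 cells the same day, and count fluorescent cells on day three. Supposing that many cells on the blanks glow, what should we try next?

The dried vector, like the carbon, faces liquid after its placement has been taken on trust. Like the macrophages, it may be relocated, though this is unconfirmed. Glowing blanks could then be blamed wrongly on the printer, or invite still more washing.

Macrophages can be protected under agarose, but vector must remain accessible to cells. Fortunately, it largely stays put if left alone, while each rinse can add cross-contamination. Repeat with no rinse before or after seeding. Add cells gently, allow 30 motionless minutes at room temperature, and incubate in that same medium. The fluorescent fraction on the blanks should fall.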